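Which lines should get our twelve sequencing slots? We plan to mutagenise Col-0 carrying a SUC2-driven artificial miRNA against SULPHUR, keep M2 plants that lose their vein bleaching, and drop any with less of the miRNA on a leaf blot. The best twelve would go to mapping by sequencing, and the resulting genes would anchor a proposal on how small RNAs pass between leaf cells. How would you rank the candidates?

Change how you collect them first, because both filters can remove genes that belong in your proposal.

Requiring halo loss would exclude mutants like *pmr5* and *pmr6*. Their vein bleaching is reduced but still obvious, although dye movement across the leaf is down by half or more. Mutagenise a line that makes the miRNA from the epidermal ATML1 promoter, with one insertion locus and abundance close to your SUC2 line's. Its whole blade bleaches as the miRNA enters the mesophyll, and those two mutants partly regreen it, *pmr6* less strongly. Score chlorotic area divided by rosette area against the parent.

The blot filter is risky because one mutation can lower both abundance and movement, as *hasty* does with the SUC2 reporter. Before dropping a line, measure the miRNA in mesophyll and epidermis and divide the first by the second. A ratio below the parent's supports impaired movement.

Give your slots to lines with heritable regreening and a lowered ratio, putting those with normal AGO1 loading first.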